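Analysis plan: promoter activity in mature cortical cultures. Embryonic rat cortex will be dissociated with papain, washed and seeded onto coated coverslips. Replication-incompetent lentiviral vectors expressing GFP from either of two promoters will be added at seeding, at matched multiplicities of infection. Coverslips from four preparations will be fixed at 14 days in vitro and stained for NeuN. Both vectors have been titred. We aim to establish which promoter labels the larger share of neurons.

Adding vector alone is the usual first choice, and we will follow it. It falls short when neurons have already matured in culture and built a hyaluronan-rich matrix, which appears to obstruct the particles. In that setting, 10–30 U/mL fresh hyaluronidase, left on with the vector for at least two days, improves coverage. Our cells meet the vector at seeding, before that matrix has formed, and their age at fixation has no bearing on entry. We will use no hyaluronidase and compare GFP-positive fractions of NeuN-positive cells, paired by preparation.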